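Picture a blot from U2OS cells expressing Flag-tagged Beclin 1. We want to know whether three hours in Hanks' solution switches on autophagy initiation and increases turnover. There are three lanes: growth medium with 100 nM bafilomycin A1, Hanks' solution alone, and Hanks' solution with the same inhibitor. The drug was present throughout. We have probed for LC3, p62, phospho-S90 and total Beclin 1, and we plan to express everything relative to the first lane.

The only fed lane contains bafilomycin. You know this compound as a lysosomal blocker, but inhibiting the vacuolar ATPase can also generate reactive oxygen species, and serine 90 responds to stresses other than hunger. Three hours at 100 nM is enough to produce a visible phospho band in fed cells. Divide by that band and you can hide much of the response you came to measure.

So first, rerun the experiment with a fourth condition, fed cells without drug. Expect phospho-S90 to be low there and raised in the other three, although those increases need not be equal or additive. LC3-II should be highest with starvation plus drug.

Second, and most importantly, divide phospho-S90 by total Beclin 1 and call that P. The starvation effect is P in starved cells over P in fed cells, with no inhibitor in either. The drug effect is P in treated fed cells over P in untreated fed cells.

Third, give separate fed dishes 5 mM N-acetylcysteine for an hour, followed by bafilomycin or vehicle. If the scavenger prevents the band, oxidation is the likely explanation. Leave it out of your main dishes, since it may change autophagy too.

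Fourth, estimate flux within each medium as loading-normalized LC3-II with drug minus that without. A phosphomimetic S90 mutant raises basal autophagy, so the inhibitor might inflate basal flux. That bias has not been shown, but compare your answer with p62 loss in the untreated lanes.

Fifth, if the drug rivals starvation, shorten the exposure until LC3-II still builds up with little phosphorylation. Verify any doubtful band with nonphosphorylatable S90A.

The evidence here is qualitative and narrow, especially for oxidation, so measure your own fold changes. MK2 and MK3 drive most of the starvation signal, but their part in the drug response is unproven. Other inhibitors and other sites need their own tests.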